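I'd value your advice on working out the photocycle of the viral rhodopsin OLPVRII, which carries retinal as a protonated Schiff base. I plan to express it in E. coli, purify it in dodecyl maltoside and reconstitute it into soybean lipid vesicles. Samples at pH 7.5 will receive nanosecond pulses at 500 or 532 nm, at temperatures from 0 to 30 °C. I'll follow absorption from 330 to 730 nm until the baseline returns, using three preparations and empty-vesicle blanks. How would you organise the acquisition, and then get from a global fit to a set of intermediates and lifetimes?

If your scheme proved wrong despite clean blanks and agreeing preparations, I would first suspect a mixed resting state. Partial Schiff base deprotonation could cause that, but losing a tenth at pH 7.5 requires a pKa near 8.5. Microbial rhodopsins usually lie well above this, and the deprotonated form absorbs near 360–380 nm, so your pulses would barely excite it. I wouldn't change the pH.

Flashing before recovery would also distort every preparation alike, but following the return to baseline largely covers that. The remaining risk is treating each exponential as one intermediate, when it may describe an equilibrating mixture. Your temperature series is well suited to revealing this.

I would go ahead, recording dark spectra before and after each series and traces every 10 nm at 0, 10, 20 and 30 °C. Include a pre-flash baseline, cover about a microsecond to full recovery, and bin logarithmically. Use weak probe light, magic-angle polarisation and pulses in the linear range, spaced by at least five times the slowest lifetime at each temperature. Estimate the component count by singular value decomposition, then fit shared exponentials until the residuals lose structure. Convert the amplitudes to difference spectra using a sequential scheme, divide by the excited fraction and add the scatter-corrected ground spectrum. Expect an early red-shifted K-like state, an M-like state around 360–410 nm and later N/O-like states. Assign multi-peaked spectra whose proportions change with temperature to equilibria, report the lifetimes as apparent values, and check them with Eyring plots.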